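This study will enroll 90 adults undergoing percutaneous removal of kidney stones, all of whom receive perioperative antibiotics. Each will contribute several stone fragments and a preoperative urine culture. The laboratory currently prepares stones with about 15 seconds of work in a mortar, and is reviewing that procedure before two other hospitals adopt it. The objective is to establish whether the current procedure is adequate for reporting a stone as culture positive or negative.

Rationale. Plating 10 µL of a 1 mL suspension sets a detection limit of 100 CFU/mL. Antibiotic-exposed stones may lie close to it, so organisms retained in coarse fragments can change the verdict. The mortar's results cannot reveal their own misses. We will therefore compare them with brief bead beating, which is expected to release more organisms than it kills.

Allocation. Two portions of one stone per patient will be weighed, matched in mass and randomized between methods. Each will receive 1 mL of sterile phosphate-buffered saline with 30% glycerol.

Processing. One portion will be ground as usual. The other will be beaten with metal beads in a reinforced tube for one cycle, initially 15 seconds at about 8,000 rpm. Spare fragments will be used beforehand to fix the shortest run giving a slurry. Blanks will accompany both methods.

Culture. We will plate 10 µL each on blood and MacConkey agar and incubate for 48–72 hours at 37°C in 5% carbon dioxide. All growth will be identified, however sparse, and CFU/mL will equal colonies multiplied by 100.

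Primary analysis. With b stones positive only after beating and c only after grinding, the gain among n stones is (b − c)/n. We will apply the exact McNemar test. If c is zero, the two-sided P value is 2 × 0.5^b, which falls below 0.05 at six disagreements. Overall agreement will not be used to judge adequacy, since it can be high while every miss falls on one side.

Checks. For each disagreement we will report the count, which portion was heavier, and whether the species appears in the blank or the patient's urine. A urine match supports true recovery, and an unmatched environmental organism suggests contamination.

Decision and limits. A significant gain that survives these checks will lead us to adopt beating. Existing evidence on its size is slight. The findings will not cover thorough grinding, anaerobes, some fastidious organisms or the prediction of postoperative infection.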